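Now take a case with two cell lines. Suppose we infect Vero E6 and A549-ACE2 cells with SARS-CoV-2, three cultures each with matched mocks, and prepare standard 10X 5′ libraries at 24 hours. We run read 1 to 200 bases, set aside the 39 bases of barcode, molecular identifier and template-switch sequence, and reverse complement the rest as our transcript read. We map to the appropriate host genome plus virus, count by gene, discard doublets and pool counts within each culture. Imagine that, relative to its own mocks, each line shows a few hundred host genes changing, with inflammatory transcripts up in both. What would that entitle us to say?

The obvious reading is that infection changes host gene expression in both lines, and that both responses include inflammatory transcripts.

We might wonder whether our unusual transcript read could produce that pattern. In a 5′ library, however, read 1 continues through the template-switch sequence directly into the transcript. Removing 39 bases leaves 161, ample for assigning most reads to genes, and reverse complementing gives the orientation expected of the usual read 2. To create false induction, the processing would have to favour inflammatory genes specifically in infected cultures, yet each line's mocks have the same processing and the same reference. Pooling within cultures also leaves us with three proper replicates per condition.

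The straightforward reading therefore holds. At 24 hours, infected cultures of both Vero E6 and A549-ACE2 show altered host expression, including higher relative levels of inflammatory transcripts. This is a statement about whole cultures, infected cells and bystanders together, and we can go on to compare orthologous genes to see how much of the response is shared.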